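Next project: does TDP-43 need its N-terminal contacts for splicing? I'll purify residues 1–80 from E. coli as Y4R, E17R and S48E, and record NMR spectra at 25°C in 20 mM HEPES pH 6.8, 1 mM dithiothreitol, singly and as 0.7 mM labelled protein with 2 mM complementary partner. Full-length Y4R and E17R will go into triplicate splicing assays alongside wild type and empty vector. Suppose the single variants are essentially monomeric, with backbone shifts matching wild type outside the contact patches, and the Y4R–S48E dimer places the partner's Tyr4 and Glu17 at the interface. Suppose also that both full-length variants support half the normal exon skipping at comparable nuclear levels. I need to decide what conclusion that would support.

The inference depends on whether your variants differ from wild type in anything important besides self-association. Misfolding is the obvious candidate, since an unfolded domain could also be monomeric and splice poorly. But unfolding enough protein to halve activity would shift or weaken peaks throughout the domain, and yours match wild type outside the contact patches. Y4R also still binds S48E through its intact face, with the partner supplying Tyr4 and Glu17, just as head-to-tail assembly predicts. Cells are warmer and saltier than your NMR sample, but two natively folded variants both unfolding there, to the same functional extent and at normal nuclear levels, is unlikely.

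Both substitutions add arginine to the same face, so they could also disturb another partner that uses that surface. Their agreement doesn't cancel that possibility. However, it requires an additional, unobserved interaction, whereas loss of self-association is directly shown. Full-length S48E would be a useful extension because it disrupts the opposite face.

The remaining half needs more care. Endogenous TDP-43 and basal skipping contribute to every sample, and an additive background doesn't cancel in a ratio. Your empty vector measures that floor, so express activity as the gain over it. Even activity above the floor needn't be wholly independent of N-terminal contacts, because neighbouring molecules on RNA may retain weak association that the isolated domains don't show.

I would conclude that head-to-tail N-terminal self-association is needed for full splicing activity on this exon, and that disrupting it impairs function without unfolding the domain or depleting nuclear protein. If the half is measured above empty vector, describe it as a roughly twofold loss of efficiency. The results support that contribution well, although they don't establish an absolute requirement or say whether dimers or longer chains are the active form.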